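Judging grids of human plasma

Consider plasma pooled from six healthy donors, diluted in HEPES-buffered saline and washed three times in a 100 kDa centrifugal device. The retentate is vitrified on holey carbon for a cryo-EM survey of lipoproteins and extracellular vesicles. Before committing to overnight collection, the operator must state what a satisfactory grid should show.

A satisfactory grid shows discernible VLDL, seen as filled 30–80 nm spheres, against a granular background in thin vitreous ice. Small vesicles appear only occasionally and need not be found during screening. Although LDL is plentiful, do not demand it. Enough protein survives washing to obscure it, so 18–25 nm candidates remain putative. This expectation rests on qualitative evidence and can be checked by adding purified LDL to both retentate and buffer. Size exclusion on a 35 nm column clears the background but also depletes LDL, whose sizing calls for separate isolation or NMR.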